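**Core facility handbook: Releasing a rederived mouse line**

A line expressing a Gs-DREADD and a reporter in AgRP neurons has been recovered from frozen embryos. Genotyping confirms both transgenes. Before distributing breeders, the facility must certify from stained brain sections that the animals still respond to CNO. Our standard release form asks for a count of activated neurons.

A routine c-fos count could fail a working line, because Gs can phosphorylate CREB in these neurons without detectably inducing c-fos.

1. Keep mice fed, since fasting raises phosphorylated CREB (pCREB).
2. Give 1 mg/kg CNO intraperitoneally early in the light phase, and perfuse two hours later to capture the response.
3. Certify the line if the percentage of reporter cells containing pCREB clearly exceeds that in saline-treated carriers and CNO-treated reporter-only mice, which control for injection and drug effects.
4. Record c-fos too, because evidence across constructs is sparse, but never require it.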